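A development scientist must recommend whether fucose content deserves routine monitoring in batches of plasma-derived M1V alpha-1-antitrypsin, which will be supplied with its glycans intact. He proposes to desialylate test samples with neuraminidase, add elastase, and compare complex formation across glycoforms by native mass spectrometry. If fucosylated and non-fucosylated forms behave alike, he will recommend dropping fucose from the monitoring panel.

This could drop fucose for the wrong reason. Intact monofucosylated M1V gives relatively more elastase complex, and neuraminidase eliminates that difference without detaching fucose.

He should test untreated and digested portions with matching buffer and substoichiometric elastase. For each, he should divide the monofucosylated complex-to-free intensity ratio by the corresponding non-fucosylated ratio, using independent repeats to gauge scatter. These ratios do not establish potency, but they show whether digestion hides a difference. If the portions disagree beyond scatter, the binding evidence for his recommendation must come from the untreated product.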